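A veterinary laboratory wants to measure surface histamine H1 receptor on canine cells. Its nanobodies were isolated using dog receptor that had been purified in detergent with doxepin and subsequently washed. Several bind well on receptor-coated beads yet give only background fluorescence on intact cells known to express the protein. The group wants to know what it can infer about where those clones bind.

Fluorescence follows the bound fraction, N/(N + K), for nanobody concentration N and dissociation constant K. Drug contacts can lower K from far above N to below it, even for clones selected on washed receptor. Without drug, such extracellular binders look as blank as cytoplasmic ones.

Distinguishing them requires filling the pocket. Ligand occupancy is L/(L + Kd), so maintain concentration L near 100 times the ligand's Kd through readout. Because contacts are compound-specific, test every clone with vehicle, doxepin itself, histamine, and two unlike antagonists. Consistent negatives still need permeabilized staining before assignment.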